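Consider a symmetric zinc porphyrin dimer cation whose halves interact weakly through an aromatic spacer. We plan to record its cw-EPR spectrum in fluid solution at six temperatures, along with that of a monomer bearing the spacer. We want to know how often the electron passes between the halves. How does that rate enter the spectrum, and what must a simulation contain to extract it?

On either site, the resonance offset is Σaᵢmᵢ, summed over that site's nuclei, with couplings aᵢ and spin projections mᵢ. The envelope's variance is therefore σ² = Σaᵢ²Iᵢ(Iᵢ + 1)/3 for nuclear spins Iᵢ. Unresolved protons enter this sum just as nitrogens do.

Fast hopping gives twice as many nuclei half the coupling. The variance becomes σ²/2, narrowing the envelope by √2. A finite rate adds broadening that depends on the difference between the sites' offsets, including their proton terms.

Nitrogen-only simulations can fit poorly despite a good averaged room-temperature match, perhaps through losing the protons' modulation or just their static width.

To supply those terms, simulate frozen-solution ¹H ENDOR of both cations with distributed point-dipole tensors. Keep the DFT pattern within each fragment, but fit the porphyrin's spin fraction, because DFT overweights the spacer. Exchange the five largest isotropic proton couplings with four nitrogens per site.

One option for the residual width is a monomer fit with these couplings at 10⁻¹⁰ MHz. Fix that width at each temperature and fit the rate alone, wherever tumbling stays fast.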